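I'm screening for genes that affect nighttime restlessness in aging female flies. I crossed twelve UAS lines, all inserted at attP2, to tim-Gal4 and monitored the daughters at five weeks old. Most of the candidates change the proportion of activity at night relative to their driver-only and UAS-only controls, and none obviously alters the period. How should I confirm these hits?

Rerun them beside tim-Gal4 driving lacZ and, separately, luciferase, both at attP2 in your background. Simply producing a protein can shift day/night activity despite normal rhythms, which could explain every hit. Your current controls produce no driven protein.

That evidence comes from males, so check it in your aged females by comparing each reporter with its own parental controls. Calculate (day − night)/(day + night) from each fly's mean activities, then run ANOVA with Tukey's test. Keep only candidates that consistently differ from both reporters and their parental controls. Until then, call their specificity unresolved.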